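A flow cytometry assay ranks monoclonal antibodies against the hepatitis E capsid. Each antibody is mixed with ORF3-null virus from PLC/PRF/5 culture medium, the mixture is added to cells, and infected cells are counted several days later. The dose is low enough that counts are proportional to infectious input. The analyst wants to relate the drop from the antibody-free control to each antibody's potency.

Let e be the fraction of infectivity carried by enveloped particles, and p the fraction of exposed virus neutralized. If membranes block antibody access, surviving infectivity is e + (1 − e)(1 − p), so observed neutralization is (1 − e)p.

Deleting ORF3 seems to make e zero. Yet PLC/PRF/5 cells release the mutant abundantly and still enveloped, leaving e near one and hiding even potent antibodies. To measure p, reduce e: treat with 1% sodium deoxycholate for 2 hours at 37°C, ultrafilter, and retitrate the retained virus. Verify exposure with a known neutralizer against treated and mock-treated stock.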